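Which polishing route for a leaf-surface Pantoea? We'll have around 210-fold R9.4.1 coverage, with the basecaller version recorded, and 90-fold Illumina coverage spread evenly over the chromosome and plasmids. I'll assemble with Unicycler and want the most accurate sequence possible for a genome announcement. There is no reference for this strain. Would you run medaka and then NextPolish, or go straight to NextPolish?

Best answer. People usually ask first whether there is enough short-read coverage, and an even 90-fold is ample.

The real choice is whether to let a noisy tool loose on a nearly correct draft when a precise tool will follow. That depends on how their weaknesses overlap. If the second can repair what the first breaks, and the first can repair what the second misses, the pair can win however bad things look in the middle.

Medaka mostly breaks homopolymers, which short reads put right easily. In return, it probably fixes places such as repeats that short reads leave wrong. Going straight to NextPolish could thus lock in errors that you had the data to remove. In Salmonella with similar coverage, expect several dozen errors by that route, versus about six with medaka first, even though medaka temporarily pushes the count into the thousands. I'd suspect a benefit in Pantoea too, but the evidence is narrow and those sizes may not carry over.

I would take your first option: medaka once, with the model for your recorded basecaller, then NextPolish four times. As a check, also run four NextPolish rounds on the untouched Unicycler assembly. Align the two finished sequences and examine their disagreements using both read sets, particularly in repeats and homopolymers. If the benefit holds for your organism, the reads should mostly support the medaka version, and that is the one to submit.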